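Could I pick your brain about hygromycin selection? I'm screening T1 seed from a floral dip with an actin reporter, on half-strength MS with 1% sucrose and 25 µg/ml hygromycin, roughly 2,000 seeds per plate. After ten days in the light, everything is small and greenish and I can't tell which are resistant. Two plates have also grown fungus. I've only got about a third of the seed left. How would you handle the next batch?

I'd germinate the next batch in the dark and score hypocotyl length. Sensitive seedlings often stay green on hygromycin, but only resistant ones elongate well in darkness.

Use half-strength MS without sucrose, since sugar feeds fungus and keeps sensitive seedlings going. Add hygromycin at 15 to 20 µg/ml once the agar has cooled to about 55°C, plus 100 µg/ml cefotaxime or timentin if Agrobacterium appears. Sow about 500 seeds per 9 cm plate, spread in sterile 0.1% agarose, because crowding encourages escapes.

The fungus most likely came in with the seed. Dry the seed well and sieve out the chaff, then give it one minute in 70% ethanol, ten minutes in 20% household bleach with 0.05% Tween 20, and five sterile water rinses. Incubate an unsown plate too, as growth there would point to your medium or hood.

Stratify for two to three days at 4°C, give six hours of light to trigger germination, then wrap the plates in foil for two to three days at 22°C. Resistant seedlings should stand roughly 7 mm or taller above a lawn of 2 to 4 mm ones. Expect around 1% or fewer. Mark them straight away, let them green in the light for a day or two, and move them to drug-free plates for a week before soil.

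Before committing your remaining seed, run this on wild type and any known resistant line, increasing the dose if wild type elongates. Then sow in two rounds so one accident can't take everything.

Don't discard the clean old plates yet. Seedlings with true leaves and roots penetrating the agar at about two weeks are good candidates, so rescue those onto drug-free medium. Confirm all candidates by fluorescence or PCR, and if selection stays ambiguous, screen directly under a fluorescence stereomicroscope. Aim for 10 to 20 independent lines, including moderately dim ones, because the brightest actin reporter lines often have bundled filaments. I'd also sow plants for a backup dip now.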